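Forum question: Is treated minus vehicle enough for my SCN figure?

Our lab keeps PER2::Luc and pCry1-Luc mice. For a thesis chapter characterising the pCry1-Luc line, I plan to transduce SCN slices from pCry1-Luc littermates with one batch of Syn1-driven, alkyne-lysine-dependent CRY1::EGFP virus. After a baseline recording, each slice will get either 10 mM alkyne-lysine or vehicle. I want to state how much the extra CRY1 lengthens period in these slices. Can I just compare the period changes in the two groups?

Best answer: Yes, that comparison gives you the number you want.

The time to be careful is when an effect size or a lowest effective dose is carried from one reporter line to another. Constitutive CRY1 induction lengthens SCN period by up to about an hour more in pCry1-Luc than in PER2::Luc, so one line is a poor numerical guide to the other. Your treated slices and controls are all pCry1-Luc, and so is the claim you intend to make. Whatever separates the two lines cannot enter your subtraction.

Assign slices to the groups at random, spreading each litter across both. Fit period before and during treatment with the same settings, and calculate the change for every slice. Subtract the mean vehicle change from the mean treated change and give a confidence interval. Cut a few spares, since some pCry1-Luc rhythms damp too far at 10 mM to be fitted, and say how many you excluded.

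Run the experiment as planned, apply no correction, and report the result as the lengthening in pCry1-Luc SCN slices.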